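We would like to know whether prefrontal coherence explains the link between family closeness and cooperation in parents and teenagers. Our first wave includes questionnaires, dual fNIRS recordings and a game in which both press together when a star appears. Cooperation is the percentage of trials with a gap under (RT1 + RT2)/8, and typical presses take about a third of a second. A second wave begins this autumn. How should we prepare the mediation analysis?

Your model depends on wins measuring cooperation, and at those speeds they may not. A parent and teenager who each pounce on the star will often score without predicting each other. The common cue can also produce coherence.

For wave one, report how often families raced, and rescore parents against teenagers from other families. If real pairs do no better, do not interpret wins as cooperation. Subtract those artificial pairs' coherence to reduce shared task effects.

Most importantly, change the autumn game. With times in seconds, define A as (exp(RT) − 1)/2.5 for responses faster than 1.6 s and as RT for all others. Require the actual gap between presses to be under (A1 + A2)/8. Provide a 5 s planning pause and a 6 s deadline. Tell families that hurrying makes matching harder, while keeping the mathematics and changeover point to yourselves.

Results differ between laboratories, and the penalty has not been shown to raise coherence. Check beforehand that instructed racing earns fewer wins than attempted coordination. Then fit the mediation to wave two separately, since the games differ.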